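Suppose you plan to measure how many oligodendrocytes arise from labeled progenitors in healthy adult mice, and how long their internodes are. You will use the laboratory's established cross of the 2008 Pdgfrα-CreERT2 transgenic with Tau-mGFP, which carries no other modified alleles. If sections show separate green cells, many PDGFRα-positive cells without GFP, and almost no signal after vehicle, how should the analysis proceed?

**First check.** Identify the driver from the colony record. Here it is the less efficient 2008 line, which is the appropriate partner for Tau-mGFP. Labeling only a subset of progenitors is its normal behavior and lets you follow single cells and their sheaths.

**When there is a fault.** Trouble arises with the similarly named, high-efficiency Pdgfrα-CreER BAC line from 2010. Combined with Tau-mGFP in adults, it produces unexplained GFP throughout motor cortex and corpus callosum, making cells uncountable. Separate cells and nearly blank vehicle controls show that your cross has no such problem.

**Whether partial recombination matters.** In a conditional knockout, progenitors that escape deletion can dilute the phenotype, so cell production needs confirming with the efficient driver, EdU and CC1. Your animals have no floxed target gene, and therefore no deletion phenotype to dilute.

**Action.** Keep the cross and its tamoxifen schedule. Classify green cells by PDGFRα staining and morphology, report fates as proportions of the labeled population, and measure internodes as usual.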